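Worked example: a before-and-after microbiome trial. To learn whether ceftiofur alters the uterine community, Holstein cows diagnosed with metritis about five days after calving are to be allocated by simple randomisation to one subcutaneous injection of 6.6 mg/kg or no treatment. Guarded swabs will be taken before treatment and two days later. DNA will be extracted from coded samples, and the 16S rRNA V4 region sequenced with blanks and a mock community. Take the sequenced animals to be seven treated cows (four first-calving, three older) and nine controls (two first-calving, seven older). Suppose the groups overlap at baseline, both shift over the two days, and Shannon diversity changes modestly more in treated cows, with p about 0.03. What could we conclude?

If this trial gave you the wrong answer despite clean blanks and an accurate mock community, I would look first at which cows ended up in each group, since laboratory controls cannot see that. First-calving cows make up 57% of the treated group and 22% of the controls, and their uterine communities might change differently after calving.

However, comparing each cow with her own baseline removes stable parity differences, and the baseline overlap gives no hint of a large one. Parity would have to affect the two-day change itself. With an imbalance of 35 percentage points, its effect would need to be nearly three times the observed treatment difference to explain it entirely. That is possible but unlikely among cows with the same disease at the same stage. The p value also already allows for chance imbalances under randomisation. Plotting changes by parity and fitting a parity-adjusted model is a reasonable sensitivity check, though some loss of precision is expected with 16 cows.

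The other step those controls cannot see is whether the DNA came from living bacteria. Organisms killed by ceftiofur may remain detectable at two days. That would more likely blunt a treatment difference than create one, so it limits what you can say about killing without undermining the comparison.

You can reasonably conclude that the trial gives modest evidence that ceftiofur alters uterine bacterial diversity over two days, beyond the shift that occurs in untreated metritis. Report the between-group difference in Shannon change, its direction and confidence interval, and the parity split. The size of the effect remains imprecise, and this result alone does not identify the affected taxa or establish lower bacterial load or clinical benefit.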